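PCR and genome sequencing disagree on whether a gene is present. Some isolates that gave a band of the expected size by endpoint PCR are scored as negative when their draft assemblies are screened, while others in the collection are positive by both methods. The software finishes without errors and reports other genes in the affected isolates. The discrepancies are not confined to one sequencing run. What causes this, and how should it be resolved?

Most likely the gene is present but split across contigs or left out of the assembly, so it fails the screen's coverage cutoff. This is common for multicopy genes and those on plasmids or beside insertion sequences.

The quickest test is to map the raw reads to the gene with BWA or KMA, including a concordant positive and a negative isolate as controls, ideally of the same species as the affected isolates.

- Full coverage at chromosomal depth or higher means the assembly or screen missed it. Run BLASTn without identity or coverage filters, look for partial hits at contig ends and inspect the graph in Bandage.
- Many mismatches or only partial coverage suggest a divergent or truncated copy. Search with tBLASTn and check that the reading frame is intact.
- Thin, patchy coverage suggests GC bias, a mixed culture or contaminating reads. Restreak and sequence more deeply.
- No reads, despite good genome depth and a close reference, points to a false PCR positive, plasmid loss or a sample swap. Repeat the PCR on the DNA that was sequenced, with a no-template control, and Sanger sequence the band, since size alone does not establish identity.

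If the misses cluster by species or lineage, check where the database's reference came from, since another species' version may be too divergent to pass your identity cutoff. Annotate with Bakta and confirm candidates by aligning them to a same-species copy.

For anything unresolved, run PCR and sequencing on one fresh extract from a single colony, adding long reads if location matters. Then apply one read-based rule across the collection, such as 90% coverage and identity to a same-species reference at 10-fold depth, and report partial genes separately.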